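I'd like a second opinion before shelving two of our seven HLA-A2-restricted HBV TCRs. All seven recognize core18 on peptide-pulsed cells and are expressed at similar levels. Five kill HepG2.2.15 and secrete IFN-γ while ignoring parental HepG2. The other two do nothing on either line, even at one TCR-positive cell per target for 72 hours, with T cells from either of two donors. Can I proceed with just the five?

Yes, shelve the two. A negative result on one line is doubtful when nothing shows that the line displays the epitope in question, as when every S172 receptor misses HepG2.2.15 and the only positive controls recognize something else. Your five responders recognize the same epitope as the two failures, and they spare parental HepG2. The target is therefore validated for core18, and you need no additional lines to make this cut.

Move on to ranking. Compare killing and IFN-γ over effector ratios from 1:1 to 1:50. If the five look similar in CD8 cells, put them into purified CD4 cells and favor those that still function without the CD8 coreceptor. Don't choose on multimer staining alone.

Take the best into infected, differentiated HepaRG expressing HLA-A2. Withdraw hydrocortisone at T cell addition and harvest after roughly two days, before the medium change harms the cultures. Assay IFN-γ, ALT release, HBeAg and viral DNA, reporting the DNA per well so that T cell expansion does not skew it.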